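Dear student,

An exonuclease digest is supposed to clear leftover primers after DNA copying. But if the polymerase Dpo4 is still present, it can extend paired primers during that incubation, making double-stranded products that escape digestion. The primer band fades while new bands appear.

Similarly, platelets in citrated blood gather into clumps during hours on a mixer. The analyser finds fewer single cells and may report a shortage, although none has left the tube. In both cases, continuing activity turns the starting material into something else.

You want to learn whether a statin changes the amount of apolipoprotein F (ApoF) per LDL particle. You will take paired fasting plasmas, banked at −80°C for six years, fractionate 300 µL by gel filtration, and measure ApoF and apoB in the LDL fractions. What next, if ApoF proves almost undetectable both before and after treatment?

Like the fading band and the falling count, that would point to material in a new form. ApoF dissociates from LDL during frozen storage, which could erase a real drug effect. Removing the polymerase or counting promptly prevents those other problems, but your wait is already over.

Fortunately, the released protein is known to elute at about 96 kDa, apart from the apparently stable HDL-associated pool at 470 kDa. Extend your ELISA through every fraction until past albumin. Add the LDL and 96 kDa peaks, omit the 470 kDa peak, and divide by apoB from the entire LDL peak, both in moles. Then compare these reconstructed values before and after treatment across the group, since exact recovery in individuals is unproven.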